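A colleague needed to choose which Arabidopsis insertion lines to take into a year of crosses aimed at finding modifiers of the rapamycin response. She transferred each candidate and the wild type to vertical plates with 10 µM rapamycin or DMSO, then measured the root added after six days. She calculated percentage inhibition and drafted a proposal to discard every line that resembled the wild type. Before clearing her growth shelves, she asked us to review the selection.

Each of these lengths is the sum of six days of growth, and the drug need not have acted on all six. Roots on solid medium can escape rapamycin within one or two days, with precipitation a possible but unproven reason. The remaining days then pull every line towards its control value. A real modifier could therefore resemble the wild type and be lost from the crossing programme.

She should keep the candidates and repeat the assay, since her final lengths cannot reveal when growth occurred. On fresh plates, she should mark the tips at transfer and at 24-hour intervals, then measure between the marks. For every line and day, she needs the mean rapamycin increment divided by that line's mean DMSO increment.

Plotting these ratios will show whether the effect fades on her medium, which matters because the evidence for fading is narrow. If they rise towards 1, she should choose parents from one common early window, probably days one and two, judging uncertainty from replicate plates and noting recovery time separately. If inhibition is steady, her original selection can stand.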